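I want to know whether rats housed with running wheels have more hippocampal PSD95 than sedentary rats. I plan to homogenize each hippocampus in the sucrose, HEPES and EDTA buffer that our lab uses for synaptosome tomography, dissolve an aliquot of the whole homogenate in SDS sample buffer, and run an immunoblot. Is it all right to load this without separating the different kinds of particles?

Yes, the whole homogenate is the right sample for total PSD95.

Your tomography colleagues do have a reason to distinguish particles. In crude rat hippocampal preparations in that buffer, terminals left with an open piece of postsynaptic membrane have wider clefts than intact cultured synapses, by around 30%, whereas terminals with a sealed postsynaptic compartment are close to the cultured width. Lumping them together gives a mean distance that depends on their proportions.

You are dissolving everything in SDS and asking how much of one protein is present. A PSD95 molecule contributes to the band regardless of how far apart the membranes used to be. Selecting particles would actually move you away from your question, because you would discard some of the protein you want to count.

Mix each homogenate well before taking the aliquot, assay its protein content, and use a dilution series to find the linear range of detection. Then load equal amounts of unsorted homogenate, with both housing groups on each gel, normalize to a total protein stain, and compare the groups using one value per rat.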